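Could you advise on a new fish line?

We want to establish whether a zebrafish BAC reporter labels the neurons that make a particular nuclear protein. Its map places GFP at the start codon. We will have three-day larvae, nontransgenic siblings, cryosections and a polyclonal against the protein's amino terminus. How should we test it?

Your two obvious readouts come from the same gene's sequence. Tests with a common weak point can agree while both are wrong. Two calcineurin inhibitors can both understate a fungus's need for that enzyme, possibly because neither accumulates sufficiently inside.

Here, any amino-terminal residues left on GFP could attract your antibody, making even wrongly labelled neurons look correct. A map doesn't exclude such a fusion, and it would make co-staining circular.

First compare carriers with siblings, looking for cytoplasmic staining that traces GFP. Sequence from the 5′ untranslated region into GFP and translate the junction. If native residues remain, express the fusion in other cells and stain them. Should the antibody bind, validate by in situ hybridisation against native RNA absent from the transgene transcript.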